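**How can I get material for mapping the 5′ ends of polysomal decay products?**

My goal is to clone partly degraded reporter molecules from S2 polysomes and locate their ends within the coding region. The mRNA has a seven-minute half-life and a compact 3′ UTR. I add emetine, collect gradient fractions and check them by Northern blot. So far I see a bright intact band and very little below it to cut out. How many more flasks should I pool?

**Best answer:** Pooling flasks is the usual move, but it increases intact RNA and fragments equally. Ongoing transcription keeps their ratio poor.

Cut off that supply with 5 µg/mL actinomycin D for one half-life, seven minutes here. Then add 100 µg/mL emetine on top and harvest ten minutes later. The wait sacrifices about half your intact RNA while existing molecules enter decay, enriching the fragments you want to map.

This timing is not widely validated, so blot it beside a shorter wait and emetine alone before cloning.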